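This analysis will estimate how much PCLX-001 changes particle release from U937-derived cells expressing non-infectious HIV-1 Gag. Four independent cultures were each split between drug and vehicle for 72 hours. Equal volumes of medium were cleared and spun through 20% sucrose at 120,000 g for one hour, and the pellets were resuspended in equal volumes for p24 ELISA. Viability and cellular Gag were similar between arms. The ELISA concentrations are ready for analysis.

We will use the ELISA values directly as the measure of particle-associated Gag.

Myristoylation inhibitors make p24 misleading when the assay is run on unfractionated medium. Unassembled Gag can apparently leave cells in soluble form, raising total antigen even as particles disappear. Here the plate received material that had already passed through a sucrose cushion. Soluble Gag was left above it, so that source of error is absent and no further separation is needed.

For each culture, we will correct for dilution and divide treated pellet p24 by its matched vehicle value. We will average the four log ratios, calculate a 95% confidence interval using the t distribution, and transform back to a fold change. If treated readings fall below the quantification limit, we will report upper bounds for those ratios instead of entering zeros.

The axis will read "pelleted p24, relative to vehicle", with viability and cellular Gag shown alongside. Because those are steady, a ratio below one will be read as reduced particle release.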